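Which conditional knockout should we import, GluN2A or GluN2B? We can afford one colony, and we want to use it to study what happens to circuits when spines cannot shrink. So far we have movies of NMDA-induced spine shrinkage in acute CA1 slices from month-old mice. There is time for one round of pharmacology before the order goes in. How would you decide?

GluN2B is the likelier choice, since its deletion largely removes this shrinkage and GluN2A deletion does not. Confirm that in your slices with conantokin-G, a competitive antagonist at the GluN2B glutamate site.

The drug matters because the customary screen with Ro 25-6981 could buy you the wrong colony. Shrinkage needs agonist binding and the GluN2B tail, but no current through the pore. Ro 25-6981 inhibits allosterically and leaves that signal working even with half the NMDA receptor current gone. You might then choose GluN2A by elimination.

Soak slices in 2 µM conantokin-G or vehicle for 40 minutes, and keep the treatment flowing through a 30-minute baseline, your usual NMDA pulse and another hour of imaging. Compare the final ten minutes, normalized to baseline, with each mouse as one replicate. If roughly three-quarters of the shrinkage goes away, import the GluN2B line. It will also provide a check on the peptide, whose selectivity is not fully established.

Do not screen by synaptic depression instead, because GluN2A inhibition weakens depression without protecting spine size.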